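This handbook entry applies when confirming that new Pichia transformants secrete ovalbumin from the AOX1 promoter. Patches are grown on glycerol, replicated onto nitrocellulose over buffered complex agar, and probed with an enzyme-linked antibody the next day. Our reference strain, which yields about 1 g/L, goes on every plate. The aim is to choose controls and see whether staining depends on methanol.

At a gram per liter, the reference may stain as heavily without methanol as with 1%, probably because slight derepression saturates detection.

1. Use empty-vector cells as the negative control, because withholding methanol does not guarantee a blank.
2. Look for dose dependence in a weak secretor, sampling 0–1% and closely around 0.05–0.2%, where its color should emerge.
3. Incubate methanol-free plates elsewhere, since vapor can induce them.
4. Compare equally dark conditions on Westerns of serially diluted, density-matched culture supernatants, because color can hide differences and this behavior is only thinly documented.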